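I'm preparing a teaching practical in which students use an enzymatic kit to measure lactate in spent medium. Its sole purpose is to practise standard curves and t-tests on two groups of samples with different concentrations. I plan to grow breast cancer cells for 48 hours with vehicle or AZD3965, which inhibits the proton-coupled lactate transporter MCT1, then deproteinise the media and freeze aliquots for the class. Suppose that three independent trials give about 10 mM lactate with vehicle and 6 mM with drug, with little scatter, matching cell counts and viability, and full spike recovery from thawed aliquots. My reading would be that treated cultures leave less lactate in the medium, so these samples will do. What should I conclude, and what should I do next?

What I need is two sets of tubes that reliably read differently in students' hands, so I should ask whether anything besides lactate could be producing this gap, or could erase it before the class.

The treated medium contains AZD3965, which might conceivably interfere with the kit's enzymes. Altered transport could also change the medium's pH or its other metabolites, and deproteinisation could leave something inhibitory behind. But suppression large enough to turn 10 mM into 6 mM should also suppress the signal from added lactate, and spike recovery is complete. Any lactate from serum is common to both groups, as is the solvent, so neither explains the difference.

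Could the drug simply have left fewer living cells? Counts and viability match, and even if they hadn't, the tubes would still contain different concentrations. The same goes for mechanism. Lower lactate in the medium could reflect retention inside cells, reduced glycolysis or both, and I know that MCT4 can bypass this drug in some lines. Yet my reading claims only that less lactate is left in the medium, and the effect has appeared in these cells three times independently.

Storage is the remaining difference between my cultures and what the class receives. Lactate is stable in frozen, deproteinised medium, and I have already tested the assay on thawed aliquots. Bringing millimolar samples onto the standard curve is part of the procedure I used to get these numbers.

Students will pipette less precisely than I do, but a 40% drop leaves plenty of room, and their scatter gives the t-test something to work on. Replicate aliquots would support a statement about those samples rather than about breast cancer cells generally, which is all this exercise asks of them.

None of these doubts survives, and I am confident in the plain reading. Treated cultures leave less lactate in the medium under these conditions, and the samples suit the practical. I will prepare and freeze the class aliquots exactly as in the trials and go ahead with the session.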